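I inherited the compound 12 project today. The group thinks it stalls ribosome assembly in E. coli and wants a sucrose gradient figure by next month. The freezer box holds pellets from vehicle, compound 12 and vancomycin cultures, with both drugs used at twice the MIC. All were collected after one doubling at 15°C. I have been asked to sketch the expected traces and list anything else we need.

My instinct is to draw vancomycin identical to vehicle, since it acts on the wall. But its target doesn't tell me what hours of exposure do to a cell. Under these conditions it can leave a particle around 40S, maybe through lysis. I'll sketch 30S, 50S and 70S with a bump between the subunits. I won't guess its height, as the evidence is sparse and our own pellet will tell me more.

That means a 40S peak from compound 12 would be ambiguous too, since unfinished 50S runs in the same place. These pellets can't settle it.

I need fresh cultures given [14C]-uridine at dosing, sampled at about 1%, 15% and 100% of a doubling. I'll watch turbidity and released RNA, and favor early samples if cells lyse or vancomycin develops a peak. Any early particle goes for mass spectrometry to find assembly factors, and primer extension to detect immature rRNA. Then I'll wash, add 1000-fold unlabeled uridine and allow three hours for maturation, alongside vehicle. Even then, I can't write "direct" until I've excluded effects on translation.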